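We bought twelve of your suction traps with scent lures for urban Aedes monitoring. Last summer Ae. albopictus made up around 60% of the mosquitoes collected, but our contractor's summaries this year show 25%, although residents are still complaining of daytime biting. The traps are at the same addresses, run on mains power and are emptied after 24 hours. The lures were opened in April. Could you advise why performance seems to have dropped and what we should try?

The first thing to try is fresh lures, although the percentages alone don't show that the traps are catching fewer Ae. albopictus. A good year for Culex could explain the whole change: 60 albopictus among 100 mosquitoes is 60%, and the same 60 among 240 is 25%.

Please ask your contractor for female albopictus per trap per 24 hours, by address, for matching months in both years, and whether identification methods changed. If those counts are steady, the traps are working and other species have increased, which fits the continued biting.

If counts have fallen, ageing lures are the likeliest cause. They typically last a few months once opened, less in heat, so check the service life on the pack. Replace them in six traps, then swap fresh and old lures between addresses over four collections. If fresh ones clearly win, replace the rest and write the opening date on each.

If they make no difference, clean the fans, intakes and catch bags, and check for tears, ants and interrupted power. Traps should still be near ground level in sheltered shade, as gardens change even when addresses don't.

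Should catches stay low, move two or three traps to the complainants' gardens and search for water-holding containers. This species usually stays within a couple of hundred metres of its source, so fixed traps can miss a new hotspot.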